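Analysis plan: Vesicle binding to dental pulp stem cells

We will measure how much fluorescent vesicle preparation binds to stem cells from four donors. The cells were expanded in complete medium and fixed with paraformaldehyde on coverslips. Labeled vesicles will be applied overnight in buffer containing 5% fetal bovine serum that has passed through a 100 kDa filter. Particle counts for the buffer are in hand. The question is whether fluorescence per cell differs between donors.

The filtered serum will be used as planned. Ultrafiltration becomes a problem when living cells depend on the filtrate for days, since the loss of protein and growth factors can slow proliferation without lowering viability. These cells are fixed before they encounter it, so there is no growth to impair.

All coverslips will receive the same buffer batch, vesicle dose and imaging settings. We will calculate mean fluorescence per cell, subtract the signal from matched dye-only controls, and report each donor's mean and spread across independently prepared coverslips.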